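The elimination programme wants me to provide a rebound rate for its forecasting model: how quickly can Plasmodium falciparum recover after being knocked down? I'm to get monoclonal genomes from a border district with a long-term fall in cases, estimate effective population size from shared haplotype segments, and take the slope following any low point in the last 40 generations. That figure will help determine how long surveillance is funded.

A rebound rate means nothing unless the rebound happened. IBDNe often dips around generation 20 even when the history is smooth, so I could end up measuring the side of an artifact.

In simulations of this parasite in decline, segments younger than 1.5 generations account for part of the dip, and it shrinks greatly without them. I won't know the ages of our real segments, and a 4 cM floor would keep these long ones anyway.

Since findings are mixed across labs, I'll simulate a smooth decline matching our sampling, markers and recombination rate. The genealogies will let me strip out the young true segments and the calls overlapping them within each pair. I'll fit both true segments and hmmIBD calls, before and after stripping. Any rebound in those curves is false by construction. If stripping reduces it, relatives become a possible explanation for one in the district, though that wouldn't prove the cause.

I'll give the forecasters the long-term trend, and withhold a rebound rate unless independent evidence shows a fall and recovery.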